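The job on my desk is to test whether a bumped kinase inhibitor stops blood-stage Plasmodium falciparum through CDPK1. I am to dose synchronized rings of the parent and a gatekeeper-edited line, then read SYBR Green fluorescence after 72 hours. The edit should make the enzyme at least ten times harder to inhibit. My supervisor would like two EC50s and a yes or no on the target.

Two EC50s could support a yes, but they cannot carry a no. Parasites with resistant CDPK1 can be as sensitive as the parent, or about 1.5-fold more so. They look healthy even though the altered kinase has only about half its activity, so I would be comparing lines that differ in more than drug binding.

My first task is therefore to give both purified enzymes a separate substrate and calculate phosphate transfer per amount of protein. An autophosphorylation band will not do, as it can persist with almost no activity toward substrates.

On the plates I need a second, independently derived clone to catch clonal effects, and chloroquine to catch a general sensitivity change. I also need a measurement of CDPK1 inhibition in the dosed parasites. PKG might be covering for weakened CDPK1, so a weak mutant with no protection means testing our compound against PKG too.

If both clones are strongly and specifically resistant, I will answer yes. If the controls agree and growth fails while mutant CDPK1 remains uninhibited, I will start looking for another target.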